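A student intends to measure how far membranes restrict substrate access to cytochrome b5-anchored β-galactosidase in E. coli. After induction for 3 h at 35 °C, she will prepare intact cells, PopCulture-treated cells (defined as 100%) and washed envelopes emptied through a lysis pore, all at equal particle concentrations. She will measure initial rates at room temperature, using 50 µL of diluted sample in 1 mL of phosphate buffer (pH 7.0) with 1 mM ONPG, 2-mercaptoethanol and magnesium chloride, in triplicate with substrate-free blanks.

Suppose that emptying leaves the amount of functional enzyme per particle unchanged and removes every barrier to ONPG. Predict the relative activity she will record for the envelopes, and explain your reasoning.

We are taking a ratio, so let's put the envelope rate on top and the PopCulture rate underneath. Particle numbers and functional enzyme per particle match, and the envelopes have no barrier. ONPG at 1 mM need not be fully saturating, because both samples see the same concentration, temperature, pH and magnesium.

What doesn't automatically cancel is the detergent, which only the reference receives. If it inhibited the enzyme by 20%, the envelopes would read 125%, and stimulation would push them below 100%. However, PopCulture is a mild reagent designed to recover active proteins, and β-galactosidase is routinely assayed in detergent lysates. We also dilute it 21-fold into the assay, on top of the earlier sample dilution. A substantial effect is unlikely.

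Next, could the reference retain a barrier, or could enzyme anchored in the envelopes be starved of substrate? Detergent only has to let a small sugar derivative in, which is much easier than letting the enzyme out, and any enzyme that is released stays in the sample. ONPG diffuses across a micrometre in roughly a millisecond, so local depletion should also be minor.

Finally, envelopes and treated cells scatter light differently at 420 nm. That mainly shifts the starting absorbance, while we measure slopes, and the substrate-free blanks cover any drift.

She should therefore record about 100% relative activity for the envelopes, within assay error, because both preparations expose the same amount of working enzyme to the same ONPG concentration. Intact cells should read lower because their membranes still restrict entry.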